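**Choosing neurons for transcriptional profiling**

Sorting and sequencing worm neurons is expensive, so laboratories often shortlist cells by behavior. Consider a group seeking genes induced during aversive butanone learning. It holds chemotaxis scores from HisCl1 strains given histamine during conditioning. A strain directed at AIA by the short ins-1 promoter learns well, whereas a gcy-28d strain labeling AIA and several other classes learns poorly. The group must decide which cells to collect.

Dropping AIA now could leave a relevant cell unsequenced. Selective silencing can miss its contribution, probably because other neurons substitute for it, though incomplete silencing is also possible. The shortlist should therefore wait for one further experiment in the gcy-28d strain. Express sense and antisense HisCl1 RNA from the long ins-1 promoter, using equal plasmid concentrations, and verify cell specificity with a parallel GFP knockdown. Then repeat conditioning on histamine. If freeing AIA restores learning, collect AIA, treating it as one member of a circuit whose other members remain unknown.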